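A measurement that cannot separate a structure from its surroundings credits it with both.

Purified photosynthetic complexes can carry loose pigment. If mutant and normal preparations carry different amounts, their spectra suggest that the mutation changed the built-in pigments. Another gentle purification shows which differences last.

Likewise, stray cells can lie on a cultured epithelial sheet and take up a reporter. Flattened images count them as successful delivery to the sheet, whereas side views reveal them sitting above it.

**Exercise.**

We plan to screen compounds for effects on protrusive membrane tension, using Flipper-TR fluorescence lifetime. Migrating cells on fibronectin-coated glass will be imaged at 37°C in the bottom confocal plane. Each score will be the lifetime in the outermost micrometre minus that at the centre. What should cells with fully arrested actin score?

**Solution.** The score samples a boundary, where neighbouring material can contribute unnoticed. Here the counterpart of loose pigment or stray cells is probably unattached membrane curving upward through the optical slice. Arrested cells will score above zero, making complete inhibition look partial.

On glass, adhered membrane reads about 0.25 ns shorter than free membrane, and a high-lifetime rim 1–2 µm wide persists without actin dynamics. It cannot be purified away, so subtract it. Arrest shape-matched cells with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and subtract their profile at each distance from the outline. Score compounds on the roughly linear decline extending beyond the rim over about 10 µm.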